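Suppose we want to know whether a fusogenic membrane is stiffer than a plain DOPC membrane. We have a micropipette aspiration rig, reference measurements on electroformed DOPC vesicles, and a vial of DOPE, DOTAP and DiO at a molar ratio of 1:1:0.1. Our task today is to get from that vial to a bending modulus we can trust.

Aspiration analysis assumes that you are pulling on one bilayer, so everything depends on growing the right object. You might reason that oleoyl chains are melted at room temperature and reuse the DOPC recipe. Expect essentially nothing usable. Even with plasma-treated electrodes and a stronger field, you would get only stray multivesicular clusters, whose deformation cannot give you a bilayer modulus.

Look at the third ingredient. At one molecule in about twenty, DiO is a building material. It encourages bridges between layers around room temperature and inverted structures with further warming. We therefore ask where all three components together are lamellar, and that takes us into the cold.

Dry the film on plasma-cleaned ITO, add 150 mM sucrose, and electroform for three hours near 3 °C, using more amplitude than for DOPC. Let the product settle in matched glucose, then aspirate single-walled vesicles at the temperature of your reference measurements. Give every batch the same warming history, since the nonlamellar structures seem to be metastable. Remember that the cooling is empirical and its structural explanation is an inference.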